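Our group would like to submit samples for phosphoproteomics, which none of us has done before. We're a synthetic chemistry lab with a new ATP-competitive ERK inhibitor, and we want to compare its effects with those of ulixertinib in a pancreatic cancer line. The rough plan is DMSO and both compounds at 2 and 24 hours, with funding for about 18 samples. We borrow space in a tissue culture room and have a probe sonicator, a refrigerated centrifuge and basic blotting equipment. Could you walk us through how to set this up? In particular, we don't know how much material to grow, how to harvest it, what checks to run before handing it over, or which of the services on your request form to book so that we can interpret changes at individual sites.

Your plan fits 18 samples: three treatments, two times and three independent replicates grown on different days. Book TMT 18-plex phosphopeptide enrichment with fractionation, matched total proteome analysis, and site localization with statistics. The total proteome distinguishes altered phosphorylation from altered protein abundance, especially at 24 hours. Check that your budget covers both.

First run a dose response blot for phospho-RSK, and choose concentrations giving similar, near-complete suppression, so that potency differences don't masquerade as selectivity. Phospho-ERK can rise with these inhibitors, so don't judge by it. Ulixertinib can also lower total ERK by 24 hours in some lines, so check this for both compounds and judge loading by a total protein stain. Keep DMSO equal, at 0.1% or less.

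Aim for 1 mg of protein per sample, usually one or two 15 cm dishes at 70 to 80% confluence, and confirm the yield with a practice dish. Working one dish at a time, rinse twice with ice-cold PBS and scrape into 0.5 to 1 mL of fresh 8 M urea, 50 mM Tris pH 8, with protease and phosphatase inhibitors. Avoid trypsinizing, which disturbs signaling, and never heat urea lysates. Sonicate in short bursts, spin at 16,000 g for 10 minutes, and freeze at −80°C. Confirm the buffer with us before harvesting.

Keep an aliquot of each for a BCA assay, a Coomassie gel and a phospho-RSK/total RSK blot. Send those results with the samples on dry ice, along with a sheet listing treatment, time and batch.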